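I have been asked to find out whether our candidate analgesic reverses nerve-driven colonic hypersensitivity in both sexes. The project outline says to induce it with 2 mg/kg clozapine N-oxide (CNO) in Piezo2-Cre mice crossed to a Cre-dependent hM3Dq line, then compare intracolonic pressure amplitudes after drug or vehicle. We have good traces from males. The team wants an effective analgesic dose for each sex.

First I must limit the receptor to neurons supplying the colon. With expression throughout the Piezo2 lineage, that injection would kill the females, however well our males did. Cutting the dose won't rescue the plan, since breathing becomes labored above roughly 0.01 mg/kg, and intrathecal CNO causes dyspnea too.

So I need Piezo2-Cre animals without the hM3Dq allele. I'll dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline and inject four sites in the colonic muscle, about 3 cm from the anus. Two months later, I'll record baselines, give 2 mg/kg CNO intraperitoneally, watch respiration, and record again within one to two hours. Afterward, mCherry should be present in T13–L2 and L6 ganglia and absent from L4.

Before testing the analgesic, I need to know there is something to reverse. Females may not sensitize, which could make a good drug look useless. That evidence is thin, so I'll pilot both sexes, with males as positive controls. If properly labeled females stay unchanged, I'll choose another model for them instead of raising CNO.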